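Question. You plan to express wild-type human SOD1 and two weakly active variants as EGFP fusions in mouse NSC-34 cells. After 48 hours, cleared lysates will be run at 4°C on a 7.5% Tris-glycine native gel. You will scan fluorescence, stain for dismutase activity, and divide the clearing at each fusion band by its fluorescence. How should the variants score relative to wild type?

Model answer. Uneven transfection is the obvious worry, but dividing by fluorescence already allows for differing amounts of fusion.

The weakness is that a signal is credited to one molecule purely by its location. Anything else that travels as far is counted too. In selections for self-cleaving DNA, for instance, intact strands can fold compactly and run with the shorter, cut product, exaggerating cleavage.

Here the extra contributor is the cells' own SOD1, which clears the stain but does not fluoresce. The ratio becomes fusion activity plus overlapping host activity, divided by fusion fluorescence. The variants should therefore score too close to wild type, especially if poorly expressed, although the size of this bias is unmeasured.

On this gel, SOD1-EGFP and mouse SOD1 migrate too closely for accurate densitometry. Use tdTomato fusions, which separate well enough, and reserve EGFP for imaging and denaturing immunoblots. Before calculating ratios, confirm that untransfected cells and an inactive G85R fusion give no clearing at the fusion positions, then measure with the host band excluded.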